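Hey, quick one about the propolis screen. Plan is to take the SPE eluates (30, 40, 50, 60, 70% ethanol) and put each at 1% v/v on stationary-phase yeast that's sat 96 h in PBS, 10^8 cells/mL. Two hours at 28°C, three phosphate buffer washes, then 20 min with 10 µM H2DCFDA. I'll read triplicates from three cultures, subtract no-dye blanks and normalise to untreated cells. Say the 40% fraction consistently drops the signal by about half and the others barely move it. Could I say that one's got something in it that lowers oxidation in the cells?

Your treated cells get ethanol and your untreated cells don't, so normalising won't cancel a solvent effect, and starved yeast can respire ethanol. But the final concentrations are only 0.3 to 0.7%. To explain your result, 0.4% would have to halve the signal while 0.3% and 0.5% did almost nothing, which is very implausible. The neighbouring fractions are effectively your vehicle controls.

The other thing that might not cancel is how much fluorescence you get for a given amount of oxidation, since no-dye blanks remove autofluorescence but don't correct for quenching or poorer dye loading. Three washes before staining should leave little extract in solution, though, and most propolis phenolics absorb weakly at fluorescein wavelengths. Killing or losing cells would have to affect roughly half the population, which is a lot for a short, dilute exposure of hardy stationary yeast. A viability stain and a post-wash density reading would cover that.

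So yes, the reasonable reading is that something in the 40% fraction lowers intracellular oxidation, as measured by H2DCFDA. I'd report it in those words and take that fraction forward, leaving open which compound is responsible and whether it scavenges oxidants or reduces their production.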